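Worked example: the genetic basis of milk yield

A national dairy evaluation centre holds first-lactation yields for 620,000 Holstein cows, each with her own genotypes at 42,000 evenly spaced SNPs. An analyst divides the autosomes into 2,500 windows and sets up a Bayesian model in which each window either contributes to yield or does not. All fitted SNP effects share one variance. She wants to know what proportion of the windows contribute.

Before estimating such a proportion, compare the number of markers with the number of records. When SNPs vastly outnumber records, a common-variance model can include nearly every window, probably because dense windows can fit residual noise. That situation calls for estimating the proportion on a thinned panel and then fixing it at full density.

Here there are almost fifteen cows for every SNP, and an average window holds only about seventeen markers. The excess of markers is absent, and thinning would merely discard information. The analyst should estimate the proportion, P, directly from the whole panel.

She gives P a uniform prior. At each iteration she counts the included windows, w, and draws P from Beta(1 + w, 1 + 2,500 − w). She keeps the shared variance, since separate window variances would make exclusion hard to distinguish from inclusion with negligible effects. As in any Bayesian analysis, she runs chains from well-separated starts, discards burn-in and checks mixing. She then reports the posterior mean and credible interval.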